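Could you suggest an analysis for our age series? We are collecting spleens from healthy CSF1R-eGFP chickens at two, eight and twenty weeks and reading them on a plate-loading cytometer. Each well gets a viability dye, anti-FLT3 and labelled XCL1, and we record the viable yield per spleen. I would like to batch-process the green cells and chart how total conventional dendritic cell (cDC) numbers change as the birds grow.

The change that matters most is to let cells into your cDC gate whether or not they are green. In young birds, around one splenic cDC in five is eGFP-negative or low, yet has the same surface CSF1R as the others. That estimate is thinly supported and may shift with age, so a curve built from green cells could confuse reporter behaviour with cDC growth.

Build the batch template this way.

1. Acquire without an eGFP threshold, and retain broad leukocyte scatter and singlets.
2. Remove dead cells, which bind XCL1 even without its receptor, XCR1.
3. Display FLT3 against XCL1 for everything left. Select the distinct FLT3-bright cluster that binds XCL1, setting the XCL1 cutoff with a fluorescence-minus-one well.
4. Divide those events by live singlet events and multiply by the viable yield.
5. Finally, record the green percentage within that cluster, using a non-transgenic bird to place the boundary.

Chart the step 4 totals, and report step 5 separately for each bird. Avoid applying one correction factor across ages.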